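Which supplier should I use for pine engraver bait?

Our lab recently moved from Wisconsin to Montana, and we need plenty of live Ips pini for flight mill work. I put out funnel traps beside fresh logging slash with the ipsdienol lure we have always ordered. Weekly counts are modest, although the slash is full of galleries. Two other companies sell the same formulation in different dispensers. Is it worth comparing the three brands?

Three brands of one formulation will mostly tell you about dispensers. Pine engraver populations differ in the ipsdienol enantiomer ratio they produce and in their response to lanierone, so all three could be mismatched in Montana.

Start with a published local profile, or collect volatiles from local males boring into pine and analyze them on a chiral GC column. Build blends to match, and include versions that omit each component in turn, even ipsdienol. It may well prove necessary here, but reputation is a poor guide. In eastern spruce beetles, a locally matched blend lacking the classic frontalin can multiply the catch severalfold over the regional lure.

Compare these with your current bait in about ten randomized complete blocks, spacing traps at least 15 m apart and holding any host odors constant. Sum catches by species and sex, dropping a date across a block whenever one cup is lost. Fit the Poisson mixed model count ~ lure + (1 | block), check overdispersion, and follow a likelihood ratio test with Tukey contrasts. Check predator counts before choosing, because clerids will eat your live catch.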